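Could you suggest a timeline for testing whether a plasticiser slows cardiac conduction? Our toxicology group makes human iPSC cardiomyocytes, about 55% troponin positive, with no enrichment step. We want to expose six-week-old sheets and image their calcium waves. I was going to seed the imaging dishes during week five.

Conduction in unpurified sheets depends on how old the cells were when dissociated, separately from their age at imaging. Beyond about day 20, they tend to reassemble into poorly linked clusters, whose slow, broken waves could pass for toxicity. Seed your dishes on days 12-18 instead, once beating is coordinated, using one day for vehicle and every dose. Leave the cells there until day 42, comfortably beyond the minimum 10 days of recovery. The boundary is approximate, so check your line by seeding on days 14, 18 and 24 and imaging at one age.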